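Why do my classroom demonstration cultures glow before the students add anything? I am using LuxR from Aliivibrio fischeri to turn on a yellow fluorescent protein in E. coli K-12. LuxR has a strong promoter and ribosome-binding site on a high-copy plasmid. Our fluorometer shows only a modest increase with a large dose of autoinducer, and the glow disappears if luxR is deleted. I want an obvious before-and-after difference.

Readings like these arise when cells contain so much activator that it drives transcription without ligand. The excess can also hold down induced brightness, so adding more autoinducer will not help. Give luxR about 1% of its present translation, using the ribosome-binding site B0033, and try something weaker too. Keep the reporter's site strong. Expect a darker start and possibly a brighter finish, at the price of needing more autoinducer. This is better established for the relative BjaR, so compare dose responses yourself, then use about twenty times the new half-maximal concentration in class.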